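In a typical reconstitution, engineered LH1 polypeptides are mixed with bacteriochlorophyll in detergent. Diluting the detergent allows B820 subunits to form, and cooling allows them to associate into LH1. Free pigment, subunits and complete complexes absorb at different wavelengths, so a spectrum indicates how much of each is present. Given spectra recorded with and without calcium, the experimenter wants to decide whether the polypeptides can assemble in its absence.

Let Y be the calcium-free yield relative to free pigment, f the enhancement by calcium, and D the detection limit. Calcium looks essential whenever Y < D < fY, even if f is modest.

Now Y can fall with ionic strength, I = ½Σcz², summed over ions of molarity c and charge z. For a marginal construct, it can drop below D by about 0.06 M. Measuring f therefore requires lowering I, to around 0.02 M. Classic phosphate, at about 0.12 M, moves the wrong way. Wild type keeps Y above D even there, so it cannot reveal the problem.

It follows that the buffer should contain only 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. Split the reconstitution, add 5 mM CaCl₂ to one portion, and chill both to 4 °C. That addition contributes ½(0.005 × 4 + 0.010) = 0.015 M, so include a 15 mM NaCl control.

If Y is measurable, report f and I. Otherwise, report only nondetection under those conditions. The salt dependence is sparsely documented and unexplained, so check it by raising NaCl stepwise.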